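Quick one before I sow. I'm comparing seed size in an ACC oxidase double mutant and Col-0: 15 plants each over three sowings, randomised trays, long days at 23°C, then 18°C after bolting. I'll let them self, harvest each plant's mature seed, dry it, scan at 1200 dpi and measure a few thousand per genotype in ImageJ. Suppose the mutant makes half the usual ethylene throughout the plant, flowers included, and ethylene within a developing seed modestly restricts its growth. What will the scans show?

Let's begin with what the scanner sees, which is each seed's projected area. At 1200 dpi, a pixel is about 21 µm wide, so a seed of roughly 0.5 by 0.3 mm covers around 250 pixels. A 5% increase adds about a dozen, which we can readily resolve in an average. With equally dried, well-separated seeds, edge errors should be shared by both genotypes, and without a growth difference we would see matching distributions.

Now we follow the biology. The reduction extends throughout the plant, so developing seeds should experience less ethylene. We are partly releasing a modest brake, which predicts a small increase in size.

Could we get the same signal because the mutant sets fewer seeds and feeds each one better? That trade-off exists, and the flowers are affected too. However, compensation is usually partial, so we would need an appreciable loss of seed set. Arabidopsis generally selfs successfully even with strongly impaired ethylene signalling, and these plants retain half their production. That makes a large fertility effect unlikely. Counting seeds in a few matched siliques per plant would cheaply support the attribution.

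We should therefore see slightly larger mutant seeds, with heavily overlapping distributions and a higher average area across plants. A rough expectation is a few percent up to perhaps ten, with variation among the 15 mother plants determining how clearly it shows. You can sow as planned.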